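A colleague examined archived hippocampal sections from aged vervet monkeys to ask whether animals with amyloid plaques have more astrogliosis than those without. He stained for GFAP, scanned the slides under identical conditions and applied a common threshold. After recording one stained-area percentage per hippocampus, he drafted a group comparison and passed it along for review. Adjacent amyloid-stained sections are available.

The common threshold is sound, but one percentage could conceal a localized reaction. In plaque-bearing mice, declining GFAP away from deposits can outweigh the clusters around them, leaving overall coverage below that of controls. That observation is inconsistent across labs and may not apply to vervets, so he should check directly.

He should size-filter his calibrated masks with Analyze Particles, allowing all circularities and omitting watershed and hole filling. The 1400 µm² minimum used for 40 µm mouse sections at 10× needs retuning until it discards most separate astrocytes but spares aggregates. It must then stay fixed.

Pooling matched sections within each monkey, he should express both the original positive area and the retained area as percentages of region area. These total and clustered coverages belong side by side for the whole hippocampus, dentate gyrus, cornu ammonis and stratum lacunosum-moleculare, with correction for multiple comparisons.

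More clustered staining without more total staining would point to focal astrogliosis. Before concluding that, he should review overlays, try adjacent cutoffs and match clusters to deposits on the neighboring slides.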